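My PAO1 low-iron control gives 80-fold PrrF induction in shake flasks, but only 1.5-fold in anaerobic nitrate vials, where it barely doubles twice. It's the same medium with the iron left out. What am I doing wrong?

Most likely, leaving iron out is itself the problem. On nitrate, it can nearly stop P. aeruginosa growing while barely inducing PrrF, perhaps because denitrification needs so much iron that the cells stall before they can respond. Harsher depletion or pre-starving is then unlikely to help.

The quickest check is whether your vials with iron grow any better. If they stall too, fix the anaerobic growth first. Too little nitrate is the first suspect, and 50 to 100 mM potassium nitrate is usual for PAO1. Nitrite buildup is next, so run a Griess test on spent medium and buffer at pH 7.2 to 7.5. An anaerobic preculture also helps, because an abrupt shift leaves cells short of energy to make their denitrification enzymes.

If iron does restore growth, keep it in and add calprotectin, a protein that binds Fe(II) but seems to leave enough obtainable for cells to grow and respond. Use metal-replete medium with 5 µM Fe(II) and 1 mM calcium, needed for tight binding. Start an iron-replete preculture at OD 0.05 in vials with 10 µM calprotectin heterodimer or buffer alone, and harvest during active growth, at about 8 hours. This may not hold in every setup, so pilot it beside your no-iron vials, checking that PrrF and feoB rise while growth continues. Calprotectin also binds zinc and manganese, so don't attribute every change to iron.

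Your reference gene may also have shifted, or PrrF may already be high in the iron-replete vials. Compare PrrF and reference Cq values with those from the flasks at equal RNA input, include a control with 50 µM iron, and check a second Fur target such as pvdS, bearing in mind that oxygen affects it too.

Soak the glass vials overnight in 1 M HCl, rinse them and the stoppers in ultrapure water, and minimise contact with steel sparging needles, since all three can contribute iron. Draw samples straight into RNAprotect or cold phenol and ethanol stop solution so that air doesn't change the picture.

If induction stays weak or you can't get calprotectin, treat a growing anaerobic culture with deoxygenated 2,2'-dipyridyl, trying 200 to 500 µM for 30 minutes against a solvent control. It binds Fe(II) and enters cells, so it doesn't depend on growing out their stores, but confirm that it induces PrrF on nitrate before relying on it.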